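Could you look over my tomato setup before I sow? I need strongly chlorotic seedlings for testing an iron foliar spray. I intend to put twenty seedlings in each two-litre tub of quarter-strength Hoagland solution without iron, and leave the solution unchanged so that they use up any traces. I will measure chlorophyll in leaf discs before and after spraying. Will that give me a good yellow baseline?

Use fewer seedlings per tub and restore manganese and zinc to full Hoagland strength. In Arabidopsis, iron-starved roots take in these metals through their iron-uptake machinery, and the buildup seems to deepen chlorosis. Crowding, or diluting both metals, keeps leaves greener. Tomato acquires iron similarly, but you need a pilot to confirm that the effect carries over.

Each seedling's ration is concentration × volume ÷ plant number. Your plan provides one sixteenth of the manganese and zinc that each of five seedlings would get at full strength.

Try five, ten and twenty seedlings per tub, with replicate tubs and iron-fed controls at each density. Keep sulphate adequate and change all solutions on one schedule, since old solution may run short of the metals you want present. Measure chlorophyll per area in leaves that formed after iron withdrawal, and adopt the density that yellows them reliably. Use it for sprayed and unsprayed tubs alike.

Should the seedlings stay green, have their leaves analysed for manganese, zinc and iron before hunting for contamination.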